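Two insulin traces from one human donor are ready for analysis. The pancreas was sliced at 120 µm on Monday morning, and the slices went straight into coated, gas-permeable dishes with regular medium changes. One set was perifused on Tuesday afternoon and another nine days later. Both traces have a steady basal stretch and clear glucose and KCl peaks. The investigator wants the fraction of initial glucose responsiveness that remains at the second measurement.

Write the insulin in a fraction as I(t) = M × r(t), where M is the amount of islet tissue in the chamber and r(t) is release per unit of tissue. Chambers differ in M, so divide by mean basal insulin, B = M × r(basal). This gives the stimulation index, S(t) = I(t)/B, from which M has cancelled.

Let A be the area under S(t) during high glucose, using equal windows for both runs. The retained fraction is then R = A(late)/A(initial).

This ratio requires a fair denominator. Slices assayed within hours of cutting, or probably of shipment, have a temporarily depressed response, which shrinks A(initial) and inflates R. Here, Monday morning to Tuesday afternoon provided about a day in well-oxygenated culture. The first trace already represents rested tissue, so calculate R directly from the two traces.

Because B sits beneath every index value, higher basal release lowers S(t) even when stimulated output is unchanged. Report absolute secretion alongside R, and read R as the share of this donor's initial slice responsiveness retained in culture.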